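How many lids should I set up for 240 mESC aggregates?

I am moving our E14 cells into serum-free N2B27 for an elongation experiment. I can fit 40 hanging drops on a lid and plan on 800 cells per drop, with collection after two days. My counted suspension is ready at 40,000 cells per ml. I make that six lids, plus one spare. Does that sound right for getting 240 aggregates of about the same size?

Six lids will probably give you well over 240, but they won't be the same size. At that cell number, an N2B27 drop usually develops multiple uneven aggregates. Your calculation would suit drops containing serum and LIF.

Since you need uniformity, change the vessel. In non-adherent, round-bottomed 96-well plates, cells in N2B27 coalesce into one aggregate per well, so three plates cover you. For elongation, begin near 300 cells per well and test roughly 200–800. Very small aggregates may grow poorly, while those above about 600–800 cells tend towards disorganisation or multiple outgrowths. Verify single aggregates at 48 hours and keep them apart so they cannot fuse. Signal timing matters too, with 48–72 hours working best.

If you are stuck with lids, photograph around ten undisturbed drops just before collection. Support for this behaviour is limited and descriptive, so you need your own count. Multiply the average per drop by your drop number and recovery fraction to predict yield. Keep the little aggregates in your reported size distribution, because excluding them exaggerates both size and uniformity.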